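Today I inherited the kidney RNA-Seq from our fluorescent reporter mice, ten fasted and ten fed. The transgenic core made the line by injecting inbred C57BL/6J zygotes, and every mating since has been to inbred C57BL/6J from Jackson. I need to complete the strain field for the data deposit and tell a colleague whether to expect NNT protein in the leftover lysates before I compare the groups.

Does the transgene give me any reason to doubt the background? It would if the founders had been hybrids, as with K18-hACE2. Those mice can retain intact Nnt despite a Jackson label or repeated backcrossing, so I would genotype them individually.

Our reporter, though, began in C57BL/6J embryos and has never been bred to anything else. An intact allele has had no way in. I will enter C57BL/6J as the background, tell my colleague to expect no full-length NNT, and get on with comparing fasted and fed kidneys.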